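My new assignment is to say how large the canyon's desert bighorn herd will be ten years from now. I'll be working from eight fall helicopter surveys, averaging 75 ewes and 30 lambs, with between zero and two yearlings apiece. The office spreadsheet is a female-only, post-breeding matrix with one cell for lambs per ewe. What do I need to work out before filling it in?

Thirty lambs ought to leave more yearlings than that. Even at 40% survival I'd expect six of each sex, given similar coverage. This pattern turns up a lot in desert bighorn, and I suspect the missing animals are sitting in the ewe column, though I can't tell from these sheets.

If so, my 75 ewes are really 63 adults and 12 yearlings. Multiplying the ratio of 0.40 by adults alone gives about 25 lambs, and I'd repeat that loss every projected year.

I can sidestep the classification by taking R as lambs over ewes and all yearlings combined. Adult females get R. Yearling females get 2R, because the spreadsheet has no place for their brothers. Then 0.40 × (63 + 2 × 6) gives 30, which I halve for daughters.

That agreement depends on balanced yearling sexes in the denominator and on my model having the survey's yearling share. It doesn't tell me the forecast will be any better, so I'll compare it with abundance estimates as they arrive.

I'm going with R and 2R, and I'll trim the 2 if flight photos put young males among the rams.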